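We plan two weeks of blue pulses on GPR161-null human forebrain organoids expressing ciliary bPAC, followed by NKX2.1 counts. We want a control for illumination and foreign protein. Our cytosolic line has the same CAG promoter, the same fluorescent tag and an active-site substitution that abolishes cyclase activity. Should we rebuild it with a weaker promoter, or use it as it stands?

Heavy expression in a control is worth questioning, because quantity can substitute for a missing property. In mice, extra copies of a truncated transcription factor can partly conceal its weakness. Similarly, strongly expressed cytosolic bPAC, lit for weeks, normally dorsalises these organoids despite lacking ciliary targeting, as does forskolin. Sustained cAMP may simply overwhelm the compartments.

However, that effect requires the protein to make cAMP, and yours cannot. More copies of a dead enzyme provide no more product.

Use the line as it stands, since the shared promoter suits a control for protein burden. Illuminate it beside the ciliary line at 470 nm, for 100 ms every two minutes, and compare NKX2.1 fractions with their dark siblings as usual.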